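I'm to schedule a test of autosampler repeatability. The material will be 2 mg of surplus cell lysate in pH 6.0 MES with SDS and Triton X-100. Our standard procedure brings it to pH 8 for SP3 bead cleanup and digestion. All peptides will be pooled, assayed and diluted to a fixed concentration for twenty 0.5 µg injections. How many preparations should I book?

That pH adjustment catches my eye, because it guards against a loss people predict from charge and native solubility. Those properties say little once protein is unfolded in ethanol, where it probably aggregates onto the beads. SP3 captures about 90% or more straight from this acidic buffer, so the procedure may well be more cautious than necessary.

Could that change my answer? I need 10 µg from 2 mg, and every injection comes from the same pool at the same concentration. Any loss or thiol oxidation during preparation is shared by all twenty, and can't create scatter between them. With redox samples I'd bind at pH 6.0, but here I'll book one preparation, follow the procedure as written, and queue the injections.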